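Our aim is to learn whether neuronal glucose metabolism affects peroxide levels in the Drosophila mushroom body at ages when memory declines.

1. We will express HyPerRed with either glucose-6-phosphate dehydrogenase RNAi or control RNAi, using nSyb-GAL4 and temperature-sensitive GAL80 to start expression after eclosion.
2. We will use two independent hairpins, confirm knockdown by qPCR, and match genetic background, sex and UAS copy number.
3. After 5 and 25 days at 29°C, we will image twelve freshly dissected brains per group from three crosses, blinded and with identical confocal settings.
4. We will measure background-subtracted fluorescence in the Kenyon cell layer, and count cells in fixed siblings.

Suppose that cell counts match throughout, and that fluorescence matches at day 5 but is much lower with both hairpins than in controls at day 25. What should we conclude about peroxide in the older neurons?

A fall in fluorescence is the opposite of what I would expect from this knockdown. Glucose-6-phosphate dehydrogenase supplies NADPH, which supports both peroxide removal and reduction of the oxidized sensor, so losing it should tend to brighten HyPerRed. Lower peroxide is possible through reduced NADPH oxidase activity or compensation, but I doubt it could easily produce a much dimmer image.

HyPerRed brightens only about twofold between fully reduced and fully oxidized. If the sensor in controls were a quarter oxidized, removing all peroxide would lower the signal by about a fifth. To halve the signal, controls would have to be nearly saturated and the knockdowns almost fully reduced. The larger the drop, the less plausible peroxide becomes as its sole cause.

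Acidity could do it more readily. The sensor's fluorophore is strongly pH sensitive in the cytosolic range, and a fall of about 0.3 units could roughly halve its brightness. That seems plausible in neurons after weeks of metabolic stress at 29°C. Brightness also scales directly with the amount of sensor, so reduced synthesis or faster turnover over 25 days could produce a drop of almost any size. A single intensity measurement cannot separate these from oxidation.

The controls do remove other explanations. Matching counts argue against cell loss, two hairpins make an off-target effect unlikely, and matched UAS copy number deals with competition for GAL4. Blinding and fixed settings make measurement bias unlikely. However, surviving cells can still be acidic or make less protein, and agreement at day 5 says little about changes that develop over the next twenty days.

I would conclude that knockdown lowers HyPerRed fluorescence in older neurons, while the direction of any peroxide change remains unknown. I am fairly confident that a large drop would mostly reflect sensor amount or pH. To get a peroxide answer, I would calibrate each day 25 brain by imaging it at rest, fully reduced with DTT and then, after washout, saturated with peroxide. I would also run the peroxide-insensitive C199S sensor in matched flies, where a similar drop would show that the dimming does not depend on peroxide sensing.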